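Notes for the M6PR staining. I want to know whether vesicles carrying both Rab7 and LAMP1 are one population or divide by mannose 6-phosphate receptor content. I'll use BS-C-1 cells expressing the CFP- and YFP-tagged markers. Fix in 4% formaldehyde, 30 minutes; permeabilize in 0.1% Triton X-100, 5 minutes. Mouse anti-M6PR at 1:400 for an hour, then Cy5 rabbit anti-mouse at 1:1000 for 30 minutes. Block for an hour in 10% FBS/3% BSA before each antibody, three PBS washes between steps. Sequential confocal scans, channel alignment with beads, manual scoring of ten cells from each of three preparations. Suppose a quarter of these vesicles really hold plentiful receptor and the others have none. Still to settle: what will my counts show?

If the counts came out wrong despite good bead alignment and clean sequential scans, the fault would probably lie in what the Cy5 signal represents, which neither check addresses.

One route is nonspecific secondary binding. To disguise the split, it would have to make empty vesicles rival those holding plentiful receptor. With a 1:1000 dilution, two blocking steps and intervening washes, faint diffuse background is much more likely. A coverslip without primary antibody would confirm this and set the threshold.

A route that even that coverslip would miss is the serum block, since FBS contains soluble cation-independent M6PR, which a cross-reactive primary could recognise. However, washing removes most of it before the primary arrives, and retention on vesicles at levels rivalling plentiful native receptor is unlikely. Diluting the primary in BSA alone avoids competition in solution.

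The remaining route is receptor-rich trans-Golgi membrane lying over a negative vesicle. This could add some false positives near the nucleus, but BS-C-1 cells are flat, with many well-separated vesicles. Requiring the Cy5 spot to match the vesicle's position and outline should keep the error small.

The counts should therefore show two populations, with roughly a quarter of Rab7/LAMP1 vesicles clearly M6PR-positive and roughly three quarters at background. Perinuclear overlap may nudge the positive share slightly upward, but should not obscure the division. Additional M6PR staining outside these vesicles is expected and does not enter the count.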